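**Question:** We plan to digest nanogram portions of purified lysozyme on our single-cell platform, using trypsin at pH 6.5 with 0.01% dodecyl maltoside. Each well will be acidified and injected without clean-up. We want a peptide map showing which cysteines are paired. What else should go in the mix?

**Best answer:** Sticking to plastic is the usual fear at this scale, but your detergent already limits that.

You have linked residues passing through a digest untreated. Such links cost identifications when the analysis needs the pieces separate, which is probably why one-well cell digests can lack cysteine peptides. There, adding dithiothreitol (DTT) and then acidifying, without alkylation, can recover them, though labs differ and anyone adopting it should check against DTT-free wells.

In your case, the linked pieces are the measurement. Two peptides joined by a disulfide tell you which cysteines were partners, and reduction would erase that information.

So add no reducing agent, though you may need a second protease, since folded lysozyme resists trypsin and three of its cysteines share one tryptic peptide. Run an ordinary non-reducing digest, acidify, inject, and search for disulfide-linked peptides.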